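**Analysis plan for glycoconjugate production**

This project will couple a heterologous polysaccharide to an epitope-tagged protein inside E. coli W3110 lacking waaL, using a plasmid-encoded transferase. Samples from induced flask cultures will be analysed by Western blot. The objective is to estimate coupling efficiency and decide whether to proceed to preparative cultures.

Measure conversion before changing or accepting the host. On an unsaturated anti-tag blot of whole-cell lysate, we will divide ladder intensity by total carrier intensity, using a no-transferase lane as reference.

Loss of waaL is sometimes sufficient. However, residual wbbH-wbbL genes suppress PglL transfer of Klebsiella O2, where their removal can raise conversion about ninefold. Gains with other pairings remain to be shown.

Predominantly modified carrier will mean keeping the host. Low conversion with confirmed glycan synthesis will trigger wbbH-wbbL deletion, and whichever of parent and mutant gives better conversion and volumetric yield will go forward.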